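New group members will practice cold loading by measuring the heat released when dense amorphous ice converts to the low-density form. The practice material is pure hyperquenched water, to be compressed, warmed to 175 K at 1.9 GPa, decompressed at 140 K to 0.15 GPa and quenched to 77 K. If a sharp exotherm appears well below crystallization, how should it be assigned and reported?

1. Confirm the composition on the sample label. An exotherm can mislead in hyperquenched 5.8 mol % LiCl, which resembles transforming water while it seemingly just relaxes. This material contains no salt. Pure water's halo jumps on warming and its two forms have different glass transitions, so the standard assignment applies.
2. Load the sample cold and heat at 30 K/min at ambient pressure. Expect the dense form's glass transition near 120 K, before the exotherm. Results on aqueous glasses are not uniform across laboratories, so check where it falls on your trace.
3. End the scan as soon as the first exotherm is complete, because further heating would crystallize the product.
4. Hold at 128 K for 30 minutes, cool, and scan again. This reveals the expanded form's glass transition at about 128–136 K. Enlarge the plot, since the step is feeble.
5. Integrate the first exotherm and divide by the amount of water. Enter the result, with its onset temperature and heating rate, as the heat of the polyamorphic transition to low-density amorphous ice.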